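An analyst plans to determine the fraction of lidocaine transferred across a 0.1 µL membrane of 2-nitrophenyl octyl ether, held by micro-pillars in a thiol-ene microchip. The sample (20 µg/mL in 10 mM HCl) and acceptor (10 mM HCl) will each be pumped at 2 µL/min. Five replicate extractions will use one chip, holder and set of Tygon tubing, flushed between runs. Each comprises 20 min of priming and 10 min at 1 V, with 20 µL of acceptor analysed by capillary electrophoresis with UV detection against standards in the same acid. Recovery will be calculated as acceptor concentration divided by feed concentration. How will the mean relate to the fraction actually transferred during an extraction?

I'll start with the mass balance. Each extraction feeds 20 µL containing 400 ng of lidocaine. The flows are equal, so the concentration ratio is also the mass fraction delivered, and standards in the same acid should make the electrophoresis comparison fair.

Reusing the hardware makes me consider carryover, since Tygon and the organic membrane can both absorb neutral lidocaine. At pH 2, though, with a pKa near 7.9, only about one molecule in a million is neutral, and the cation strongly prefers water. Inflating recovery by five points would take 20 ng released during collection. That much would have to survive the flush and 40 µL of acidic priming flow, then emerge in the next 20 µL. Drug left in the tiny membrane also has those 20 minutes to escape into acid. I expect a small residue at most, which a blank run after an extraction would reveal.

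Timing could act in the opposite direction, because extracted drug needs time to reach the outlet. Each microlitre of downstream volume delays it by 30 seconds, or 5% of the run. That is minor for a short, narrow outlet, while a longer one simply needs the collection window shifted by its transit time.

I expect the mean to be a fair estimate of the fraction actually transferred, averaged over the ten minutes, with no appreciable inflation from earlier runs. Any small bias is more likely to be downward, from outlet delay.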